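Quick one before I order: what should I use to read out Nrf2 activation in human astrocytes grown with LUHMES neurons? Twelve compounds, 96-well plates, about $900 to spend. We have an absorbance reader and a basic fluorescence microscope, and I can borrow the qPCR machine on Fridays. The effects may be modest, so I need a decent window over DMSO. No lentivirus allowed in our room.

I'd use qPCR for NQO1, with GCLM and HMOX1 as supporting targets. Transcripts usually give a better window than enzyme activity, and you can freeze samples until Friday.

Check your medium before ordering. Advanced DMEM/F12, the usual LUHMES base, can raise basal astrocyte Nrf2 activity until Keap1-directed activators add nothing over DMSO. This affects NQO1 activity and may affect mRNA, so first pilot the controls in your medium and Neurobasal/B-27. Choose one that gives low DMSO expression, clear induction and differentiated neurons. Extra replicates won't restore a lost window.

Treat for about 16 hours at one nontoxic concentration, with DMSO matched at 0.1% or less and 2.5 to 5 µM sulforaphane as the positive control. Sample the pilot at 6 and 16 hours, since HMOX1 peaks early and NQO1 later. Check the neurites too, because LUHMES are often more sensitive than astrocytes.

Three independent platings of twelve compounds and two controls make 42 samples. Pool three or four wells per sample, extract with a TRIzol-type reagent and glycogen carrier, and normalise to two references, such as RPLP0 and TBP. Extraction reagent, primers, reverse transcriptase and an economical SYBR mix should just fit $900, but get quotes and borrow the pilot medium. Don't call a hit on HMOX1 alone, since general stress also induces it.

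If Fridays become limiting, a homemade dicoumarol-sensitive NQO1 assay with menadione and MTT at 24 to 48 hours is cheap and suits your reader, though high basal activity can hide even strong hits. NQO1 staining with an astrocyte marker is useful afterwards to show which cells respond.

Keep the chosen medium consistent and avoid feeding just before harvest, which can shift the baseline.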